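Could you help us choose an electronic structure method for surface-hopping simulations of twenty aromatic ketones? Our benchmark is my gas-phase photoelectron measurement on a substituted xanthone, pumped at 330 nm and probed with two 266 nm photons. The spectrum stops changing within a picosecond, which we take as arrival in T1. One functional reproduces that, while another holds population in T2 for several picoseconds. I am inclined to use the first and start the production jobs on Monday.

Hold the jobs until you know whether the benchmark can see T2. Ionization tends to strip off the excited electron without moving the hole. If T2 has a deep hole, it may need more energy than you supplied, and a slow passage through it could escape your fit. You would then be rejecting a functional for being right.

1. Extract the main configuration of each populated state. Give particular attention to triplets that have no low singlet partner.
2. Remove the excited electron and compute the resulting cation state at the neutral excited state's geometry.
3. Estimate the electron energy as 9.3 eV − [E(cation) − E(excited state)].
4. If this is near or below zero, treat the T1 arrival time as unmeasured. That does not yet prove the slower functional correct, so look for T2 buildup with an extreme-ultraviolet probe, or with transient absorption in hexane pumped at 330 nm.

Hexane can reveal a missed step, but its lifetimes are not gas-phase targets. If all the channels are well within reach, check for overlapping bands and then proceed with your comparison.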